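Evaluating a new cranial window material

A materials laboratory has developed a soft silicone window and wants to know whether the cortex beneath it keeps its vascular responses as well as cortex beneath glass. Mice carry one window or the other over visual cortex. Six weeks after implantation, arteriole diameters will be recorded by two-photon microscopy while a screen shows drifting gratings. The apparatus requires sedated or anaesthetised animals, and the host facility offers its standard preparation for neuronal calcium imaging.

A preparation that suits neurons may be unsuitable for vessels. Calcium imaging protocols often include chlorprothixene, which is attractive because isoflurane is a known vasodilator. Yet chlorprothixene can suppress nearly all sensory-evoked arteriole dilation while wide-field calcium responses appear normal, and longer stimuli do not restore it. Both window groups could then give flat traces, making a damaging material seem as good as glass.

The work should proceed as follows.

1. Omit chlorprothixene, even as premedication, because its vascular action may persist under gas.
2. Induce briefly and hold both groups at about 1% isoflurane. This level widens resting vessels very little, and evoked dilation is delayed but preserved or enhanced. Blunting is reported above about 1.5%.
3. Allow resting diameter to stabilise.
4. Find the responsive region and separate arteries from veins, for example by dual-wavelength intrinsic imaging.
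5. Select vessels of similar size and depth in both groups. Isoflurane delays arteries wider than 50 µm most, and depth also affects timing.
6. Record pilot traces under the same anaesthesia to choose the stimulus duration, peak window and trial spacing. Awake timings may miss the peak.
7. Average the trials and calculate 100 × (peak diameter − baseline diameter) / baseline diameter. Report baseline diameter, onset time and peak time as well.

The evidence on chlorprothixene is limited, comes from auditory cortex, and is not consistent across laboratories. Test the preparation by confirming that glass-window controls dilate well beyond their blank-screen fluctuations. Weak responses in enlarged vessels suggest too much isoflurane. Unusually still vessels alongside intact calcium responses suggest vascular suppression by a drug.

The result describes the two materials under anaesthesia. Even 1% isoflurane weakens the link between neuronal activity and blood volume, so a claim about normal coupling calls for awake imaging.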